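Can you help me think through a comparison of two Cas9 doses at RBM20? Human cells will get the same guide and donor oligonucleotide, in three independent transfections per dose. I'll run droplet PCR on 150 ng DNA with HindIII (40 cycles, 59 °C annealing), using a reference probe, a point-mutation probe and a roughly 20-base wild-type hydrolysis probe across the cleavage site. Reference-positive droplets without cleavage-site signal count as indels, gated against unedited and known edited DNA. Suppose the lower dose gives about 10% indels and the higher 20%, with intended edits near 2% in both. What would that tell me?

The cleavage-site signal requires the probe to bind well enough to be hydrolysed, so a very small indel could conceivably pass as wild type. However, even a one-base bulge near the middle of a 20-base probe usually lowers its melting temperature by several degrees, enough to shift the droplet cluster. Any missed fraction should also be similar at both doses, because the same guide produces much the same indels. This would not create a twofold difference.

A wild-type molecule can also hide an indel by sharing its droplet. Here 150 ng is roughly 45,000 copies, or about two per droplet in a standard 20,000-droplet reaction. Frequencies must therefore come from the usual Poisson calculation allowing for mixed droplets, since raw counts would substantially underestimate indels, although the ranking would survive.

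Conversely, an intended edit could disrupt the cleavage-site probe and resemble an indel. The mutation probe identifies those droplets, and the contribution would be only about two percentage points at either dose. Without editing, samples would match the unedited control, with almost no reference-only droplets.

Taken as Poisson-corrected allele frequencies, the result means that the higher dose roughly doubles indels without detectably increasing intended edits. The ratio of intended edits to indels falls from about 1:5 to 1:10, suggesting that something other than cutting, such as donor supply or repair competence, limits precise editing. The lower dose is the better choice, giving the same yield with about half the detected indels.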